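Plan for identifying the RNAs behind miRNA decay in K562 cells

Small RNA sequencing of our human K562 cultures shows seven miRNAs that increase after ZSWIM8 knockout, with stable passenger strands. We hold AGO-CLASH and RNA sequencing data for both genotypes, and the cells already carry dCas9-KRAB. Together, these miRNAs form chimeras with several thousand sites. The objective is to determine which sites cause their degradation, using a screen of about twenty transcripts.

The customary shortlist takes the sites with the most chimeras, but this can bury real triggers. Counts depend on expression, binding and ligation efficiency, and most chimeras come from ordinary targets. Degradation usually depends on extensive 3′ pairing that alters AGO's conformation. We will therefore accept chimeras as evidence of contact, set no high count threshold, and let pairing decide the order.

1. Extend every peak about 10 nucleotides upstream and predict its duplex with the miRNA.

2. Retain perfect 6mer, 7mer-A1, 7mer-m8 or 8mer seed matches in either UTR or in noncoding RNAs, including mostly nuclear ones.

3. Reject duplexes with more than seven consecutive mismatches after the seed. Require an unbroken run of at least six base pairs within the miRNA's last 13 nucleotides.

4. Require positive vertebrate phyloP scores separately for the seed match and the 3′-pairing segment.

5. Use RNAhybrid to calculate the minimum free energy between each site and the miRNA's 3′ region alone, and put the most negative first. This value sets the screening priority, even when a site has few reads.

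6. Check that known triggers, such as CYRANO for miR-7, come near the top wherever they are recovered. Other groups have had mixed results, so this check is necessary, although it is partly circular because known triggers inspired the filters.

7. Knock down about three expressed candidates per miRNA by CRISPR interference. Call a hit only when two guides raise the miRNA without raising its passenger strand.

8. Delete each hit's endogenous site, allowing for perhaps half to fail here. Compare deletions with and without ZSWIM8, and combine deletions if ZSWIM8 loss still raises the miRNA.

We anticipate finding triggers for only a minority of the miRNAs. For the others, we will consider redundancy and incomplete knockdown before loosening the filters, which miss unconserved sites and those with little 3′ pairing.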